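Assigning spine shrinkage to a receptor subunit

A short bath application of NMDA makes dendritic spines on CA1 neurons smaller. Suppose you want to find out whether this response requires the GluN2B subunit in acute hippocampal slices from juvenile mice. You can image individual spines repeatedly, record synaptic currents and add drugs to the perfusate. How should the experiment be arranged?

Most people would begin with Ro 25-6981, verify that NMDA receptor current drops, and dismiss GluN2B when the spines shrink anyway. That conclusion is wrong. At 30 µM the drug halves the synaptic current and leaves shrinkage intact, whereas deleting GluN2B largely eliminates shrinkage.

The current recording gives false reassurance because ion flow is not what shrinks these spines. They still shrink with the pore blocked. What they require is agonist binding to GluN2B and signaling through its cytoplasmic tail.

The drug to use is conantokin-G, a GluN2B-selective antagonist that competes at the glutamate site. It prevents about as much shrinkage as deletion does.

1. Cut acute slices from mice about 25–35 days old, and allocate them to 2 µM conantokin-G or vehicle.
2. Begin treatment 40 minutes before recording. Include it in every solution from then on, including the NMDA solution and the wash.
3. Image the spines to obtain their starting volumes.
4. Apply 20 µM NMDA for 3 minutes.
5. Follow the same spines for an hour, expressing each volume as a fraction of its starting value.
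6. Compare the groups. Vehicle-treated spines should lose roughly 15%, and those in conantokin-G only a few percent.
7. If the assignment must be firm, add a genetic test, since the drug's selectivity is only partly characterized. Remove GluN2B conditionally from scattered CA1 neurons, because mice lacking it everywhere do not survive.

The contrast between the drugs is not established for cultures, other ages or synaptic induction. Before trusting Ro 25-6981 in such work, interleave it with conantokin-G and vehicle to see whether the answer changes with the inhibitor.

Keep Ro 25-6981 for reducing current through receptors with two GluN2B subunits, and choose conantokin-G when the question is whether spines need GluN2B to shrink.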